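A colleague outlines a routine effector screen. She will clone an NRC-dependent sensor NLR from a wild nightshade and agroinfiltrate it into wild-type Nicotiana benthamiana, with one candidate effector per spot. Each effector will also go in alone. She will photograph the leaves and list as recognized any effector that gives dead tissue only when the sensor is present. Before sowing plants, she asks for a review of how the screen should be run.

The plan needs a sensor-only test before anything else. A transferred sensor can activate the plant's own NRC helpers and kill tissue without an effector, as Solanum americanum Rpi-amr5 and Rpc2 do. If yours does this, every combination will look positive, and you might discard a real resistance gene. Changing the promoter may not help, since those two still kill under SaNRC4a, a promoter meant to give more moderate expression than 35S.

Infiltrate the sensor alone, beside an empty vector, into wild-type and nrc2/3/4 knockout leaves at several Agrobacterium densities. If it is quiet and functional in wild type, keep your plan. If death fades at low density, a lower dose may do, provided effector responses survive. If both genotypes die, replacing these three helpers will not cure the problem.

Death in wild type alone implicates the resident helpers. In that case, move to the knockout and try the donor species' NRC2 first. Check that it stays quiet with your sensor and supports a known sensor and effector pair. Donor origin is no guarantee, as Rpi-amr5 kills without an effector when paired with S. americanum NRC3.

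Start from the conditions that work for Rpi-amr5 and Rpc2. Co-deliver sensor, 35S-driven donor NRC2 and one effector at an OD600 of 0.2, and score at three days. Include sensor plus helper without effector, and retest hits with an unrelated sensor and the same helper. Also co-express sensor and candidates in a susceptible donor plant if you can. For S. americanum, use SP2271 at an OD600 of 0.5 and score at five days.

A helper can pass both checks and still fail to work with your sensor, so record negatives as inconclusive. Sow both genotypes now, and let the sensor-only test decide which carries the screen.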